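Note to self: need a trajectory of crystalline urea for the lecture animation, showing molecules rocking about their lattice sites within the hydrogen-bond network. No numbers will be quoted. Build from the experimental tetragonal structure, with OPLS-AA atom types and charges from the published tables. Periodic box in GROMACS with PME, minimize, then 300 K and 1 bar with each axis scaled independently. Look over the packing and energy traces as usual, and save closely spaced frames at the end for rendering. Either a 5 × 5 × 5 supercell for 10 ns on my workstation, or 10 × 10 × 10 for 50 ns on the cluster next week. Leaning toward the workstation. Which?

Urea's tetragonal cell is roughly 0.56 by 0.56 by 0.47 nm and holds two molecules. The small supercell therefore contains 250 molecules and the large one 2,000. Eight times the atoms for five times as long means about forty times the computing, plus a week's wait. What would differ on screen?

The small box excludes long-wavelength lattice vibrations, which slightly changes displacement amplitudes. That could matter if thermal parameters were being quoted. Rocking, however, is governed mainly by each molecule's immediate neighbors and hydrogen bonds, and periodic boundaries give every molecule a full set of those in either box. An audience is very unlikely to see a difference.

Would the longer run show more? Librations take around a picosecond or less, so 10 ns covers thousands of cycles and leaves ample time for an experimental starting structure to settle. The extra 40 ns would mostly improve statistics and catch rare events, neither of which the animation needs. Closely spaced final frames already take care of smooth motion.

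The model also differs from the real crystal in its forces. OPLS-AA was developed mainly for liquids, so there is some risk that the cell distorts when its axes scale independently. But a few percent of drift would be invisible, and a rearranged hydrogen-bond network would show up in the planned look at the packing. The cluster run would use the same parameters, so it offers no remedy for that risk.

Does the small size affect anything practical? Its shortest edge is about 2.35 nm, and the cutoff, including the neighbor-list buffer, must stay below half of that. A 1.2 nm cutoff would not fit. A 1.0 nm cutoff, common with OPLS-AA, leaves room for the buffer and modest contraction, while PME handles the longer-range electrostatics.

Nothing the larger calculation adds is likely to reach the lecture screen. Run the 5 × 5 × 5 supercell for 10 ns on the workstation, with 1.0 nm cutoffs.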